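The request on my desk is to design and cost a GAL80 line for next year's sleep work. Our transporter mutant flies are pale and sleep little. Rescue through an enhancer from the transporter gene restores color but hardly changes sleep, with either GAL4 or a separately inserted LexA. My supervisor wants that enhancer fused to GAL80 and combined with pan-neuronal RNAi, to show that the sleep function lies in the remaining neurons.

Before pricing anything, I need to know whether this fragment shortens sleep by itself. If it does, it could have masked both rescues, since switching activator and site kept the same DNA. Worse, the GAL80 construct would carry it too. Those flies might sleep badly whatever the RNAi did, and we would take that as confirmation. Restored color tells me nothing about this risk.

So the first budget item is a sleep run on each existing driver, without effectors, in flies with an intact transporter gene. I'll match copy number to the rescues and compare against driverless flies of the same background. Such interference is thinly documented, so I won't presume the outcome.

If both lines lose sleep, I'll drop the GAL80 design for behavior. The money will go to an unrelated driver with verified overlap and no effect alone, for rescue and knockdown in flies free of the fragment. If both sleep normally, missing neurons become a better explanation, alongside dose and timing, and I'll cost the build.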